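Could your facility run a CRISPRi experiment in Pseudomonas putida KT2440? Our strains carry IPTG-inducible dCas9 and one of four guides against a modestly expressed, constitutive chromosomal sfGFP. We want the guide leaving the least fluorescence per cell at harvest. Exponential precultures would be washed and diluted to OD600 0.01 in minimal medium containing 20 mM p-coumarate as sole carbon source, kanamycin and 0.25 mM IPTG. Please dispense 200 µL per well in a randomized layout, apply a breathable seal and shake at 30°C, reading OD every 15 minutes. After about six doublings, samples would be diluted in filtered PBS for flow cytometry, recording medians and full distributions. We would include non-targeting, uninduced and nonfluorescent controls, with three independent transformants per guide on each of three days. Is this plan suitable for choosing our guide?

Because sfGFP is stable, knockdown appears mainly as growth dilutes the existing protein. Six doublings leave about 1.6 percent of the starting fluorescence, or roughly 3 percent if dCas9 takes a generation to accumulate. That residue could compress differences between excellent guides, but it should be similar across strains harvested after equal growth. Your criterion is also fluorescence at harvest, which is exactly what you measure.

Six doublings from OD600 0.01 bring the cultures to about 0.64, so I checked whether carbon would last. At 20 mM, p-coumarate supplies about 3.3 g per litre, enough for very roughly 1.5 g of dry cells per litre, against about 0.3 g needed. Most substrate should therefore remain at harvest. Oxygen transfer in 200 µL may begin to limit growth near the end, but shaking under a breathable seal should support this modest density, and sfGFP maturation needs little oxygen. Coumarate may cause a lag, which the OD readings will reveal and harvesting by doublings accommodates. IPTG is not consumed, so induction should persist.

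Background is the other plausible problem, since the reporter is modest and P. putida can make fluorescent pyoverdine. However, pyoverdine and coumarate are excited mainly by violet or ultraviolet light, and dilution into PBS followed by cytometry at 488 nm largely removes their contribution. The nonfluorescent strain defines the remaining cellular background. If two guides both reach that floor, they are effectively tied for your purpose.

Leaky dCas9 expression could give some guides a head start, but the uninduced controls will show that. The non-targeting strain accounts for general dCas9 burden, and full distributions will reveal cells escaping repression that a median might conceal. Evaporation over a day or so should be modest, and randomization keeps it from favouring one guide.

I would go ahead as planned. I am fairly confident that the risk of choosing a materially worse guide under these growth conditions is low.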